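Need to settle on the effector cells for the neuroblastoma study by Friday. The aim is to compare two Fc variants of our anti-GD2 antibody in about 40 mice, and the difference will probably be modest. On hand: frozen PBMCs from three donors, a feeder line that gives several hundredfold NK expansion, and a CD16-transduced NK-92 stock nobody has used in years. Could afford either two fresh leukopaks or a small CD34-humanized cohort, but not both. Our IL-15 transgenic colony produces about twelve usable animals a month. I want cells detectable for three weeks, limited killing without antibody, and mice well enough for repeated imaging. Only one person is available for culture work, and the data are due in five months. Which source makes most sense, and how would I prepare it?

I'd use feeder-expanded primary NK cells from one donor. NK-92 persists poorly, and a small humanized cohort adds too much variability.

1. Expand all three donors and choose on CD16 retention, low antibody-free killing and ADCC. Genotype CD16 V158F, which affects Fc comparisons. Buy leukopaks only if yields disappoint.
2. Grow CD3-depleted PBMCs for 14 days with 100 IU/mL IL-2, adding irradiated feeders weekly. Expand afresh for each cohort from one PBMC bank.
3. Wash and culture without cytokines for the final two to four days, since highly activated cells can cause rapid weight loss. Confirm viability and ADCC hold, wash, and inject 10 million intravenously.
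4. Pilot three-week persistence, tolerability and a subsaturating antibody dose in six mice, skipping irradiation if possible. Weigh daily, as resting may not work for every donor.

Your colony is the bottleneck, so start now. Randomize both variants within each monthly cohort, keeping the untreated, NK-only and antibody-only control groups small. The last matters because mouse myeloid cells also engage human antibodies.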